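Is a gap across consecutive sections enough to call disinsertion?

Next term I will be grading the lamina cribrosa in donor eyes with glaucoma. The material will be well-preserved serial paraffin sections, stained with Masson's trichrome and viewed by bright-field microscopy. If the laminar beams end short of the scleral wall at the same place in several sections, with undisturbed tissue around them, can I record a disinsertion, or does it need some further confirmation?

Yes, you can record it on the usual histological criteria.

Further confirmation is needed when the evidence is a dark gap on conventional OCT. There, polarization-dependent detection can miss light returning from beside the lamina, and the resulting band can mimic disinsertion over several slices. Those gaps have to survive polarization-independent imaging before they are accepted. You will be looking at stained tissue in bright field, which involves no such detection, so that artifact cannot produce your gap.

The ordinary procedure is all you need.

1. Put the sections in cutting order and note their thickness, spacing and orientation, so that you can place any defect around the disc.
2. At low power, identify the scleral canal wall and the lamina on both sides of the nerve. Use an intact stretch of insertion as your reference.
3. At higher power, follow the collagenous beams outward and note where they fail to join the wall.
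4. Exclude cutting and processing damage as you would on any slide. Knife lines, folds and sharp, empty splits that run on into neighboring tissues point to damage. Neural or glial tissue occupying the gap supports a defect that was present in life.
5. Check that the space is not a vessel passing through, by looking for an endothelial lining, a wall or red cells.
6. Follow the site through the adjacent sections until the insertion resumes. Estimate its extent from the number of sections involved and their spacing.
7. Photograph the defect with a scale bar, and record its position and width. Keep the grader masked to the clinical history if you plan to relate the two.

When the discontinuity holds through the series and is neither a tear nor a vessel, grade it as laminar disinsertion and move on to the next eye.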